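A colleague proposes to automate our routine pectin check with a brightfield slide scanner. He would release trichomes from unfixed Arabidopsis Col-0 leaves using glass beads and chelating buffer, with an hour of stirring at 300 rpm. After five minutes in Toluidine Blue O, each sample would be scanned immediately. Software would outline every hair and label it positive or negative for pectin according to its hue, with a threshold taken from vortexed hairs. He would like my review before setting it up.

The software would label most of these hairs negative even though they contain pectin. Stirred Col-0 trichomes are mostly clear or faint after five minutes in this dye, when most vortexed ones are already pink-purple. Both are coloured after an hour, and a scanner cannot record colour that has yet to develop.

He should combine 20 µL each of suspension and dye and incubate in darkness for at least an hour, although that is no guarantee for every single hair. I would approve the run with that timing and with threshold references released and stained like the samples.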